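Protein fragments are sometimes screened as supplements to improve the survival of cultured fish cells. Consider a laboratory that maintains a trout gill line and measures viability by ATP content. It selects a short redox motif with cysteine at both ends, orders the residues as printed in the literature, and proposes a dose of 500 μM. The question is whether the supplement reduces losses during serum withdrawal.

Identical residues do not guarantee identical activity. Such peptides can protect when acetylated and amidated, yet cause severe damage with the free ends that suppliers normally provide. Compare the certificate with the source methods, and replace free-ended material (H-, -OH) with capped material (Ac-, -NH2). Until tested, the uncapped form should be presumed toxic at this dose.

This effect is poorly characterized, and responses vary between cell types. Therefore, expose the gill cells to peptide alone across 10 to 600 μM in the intended medium. Assess protection only where blank-corrected ATP remains at least about 90% of matched peptide-free controls.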